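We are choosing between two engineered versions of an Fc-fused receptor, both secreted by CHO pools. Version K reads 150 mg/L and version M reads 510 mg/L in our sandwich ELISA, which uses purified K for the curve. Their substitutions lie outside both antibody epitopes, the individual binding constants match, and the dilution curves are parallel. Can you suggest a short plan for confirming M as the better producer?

First give M its own standard. Purify both versions from your CHO process, establish their concentrations by A280, and titrate them together in spent medium from untransfected cells. Calculate r = M's apparent concentration on K's curve / its known concentration. If r is constant across dilutions, M's titre is 510 / r. Otherwise, remeasure against M.

Matching affinities and parallel curves can conceal a roughly fourfold error, possibly because capture reshapes a distant detection epitope. Evidence is too limited to predict its direction, so choose M only if its lead survives.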